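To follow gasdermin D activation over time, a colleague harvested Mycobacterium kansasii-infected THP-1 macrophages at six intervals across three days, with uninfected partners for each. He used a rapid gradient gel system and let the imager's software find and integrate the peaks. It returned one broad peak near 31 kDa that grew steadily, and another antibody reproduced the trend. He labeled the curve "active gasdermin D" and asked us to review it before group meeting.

Two gasdermin D fragments can lie within the 30–32 kDa region in mycobacteria-infected THP-1 cells, and only the upper matches the pore-forming species. A quick run can merge them, and software will then integrate them as one peak. Reproducing the trend offers no protection, since different antibodies can see both. Should half the peak belong to the other fragment, the plotted value is twice too high. Should that share vary over time, the curve's shape is wrong as well.

The essential repair is a positive control on each gel. He should prime differentiated THP-1 cells for four hours with 100 ng/mL LPS, add 20 µM nigericin for 30 minutes, and lyse them. He should then run this control and his paired samples at 20 µg per lane on 12% Bis-Tris gels, long enough to split bands 1–2 kDa apart, and image them briefly.

Next, he should set the integration boundaries around only the peak that co-migrates with the control. A lane containing both control and sample will clarify an uncertain match. Each point becomes infected peak/actin divided by uninfected peak/actin from the same harvest. If the uninfected signals are at background, he should plot peak/actin throughout. Any neighboring peak gets its own curve, labeled unassigned because its function is unknown.

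His original peak may yet prove to be single, as the evidence for two fragments is slim. One aligned band on a well-resolved gel would justify ordinary integration.

Either way, the axis should read "cleavage." A claim of pyroptosis needs LDH release or dye uptake to fall after gasdermin D knockout or inhibition, with bacterial uptake unchanged. Any inhibitor must still block LPS plus nigericin killing after three days in culture. A claim about virulence needs a nonpathogenic comparison, because even M. smegmatis can elicit both fragments.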